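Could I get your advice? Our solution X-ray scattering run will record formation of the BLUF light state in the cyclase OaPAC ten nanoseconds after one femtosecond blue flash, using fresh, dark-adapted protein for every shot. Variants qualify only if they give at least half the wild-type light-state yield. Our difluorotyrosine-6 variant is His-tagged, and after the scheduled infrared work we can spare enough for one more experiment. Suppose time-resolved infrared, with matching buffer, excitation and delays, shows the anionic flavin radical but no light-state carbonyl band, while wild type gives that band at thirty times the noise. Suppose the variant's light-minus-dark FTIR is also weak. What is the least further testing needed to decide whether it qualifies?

We are leaning on a marker established in wild-type BLUF domains, where new hydrogen bonding shifts a flavin carbonyl as the light state forms. It works when flavin is bound, absorbs the flash and senses the rearranged glutamine. Fluorinating tyrosine 6 changes its acidity and redox potential, but leaves the reporting carbonyl intact. The anionic radical also tells us that flavin was excited and accepted an electron, so we cannot blame empty protein or a missed pump beam.

Could the variant simply be slow? That would matter if our infrared window ended before the scattering delay, but the delays match, and anything formed after ten nanoseconds is irrelevant to this run. Likewise, light state might accumulate under continuous illumination despite a poor yield per flash. A cyclase assay or steady-state absorption spectrum could therefore look positive without qualifying the variant. The weak FTIR is only supporting evidence, since fast dark recovery would also weaken it.

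Sensitivity is comfortable. At comparable excited populations, half the wild-type yield would give fifteen times the noise, whereas an undetected band is below roughly three times the noise, or a tenth of wild type. Lower flavin loading or a broader band would have to cost us fivefold to hide a qualifying yield, which fits poorly with a visible radical. A shifted carbonyl should still leave a difference feature nearby. The His tag offers no escape either, since the tagged protein is what we would put in the beam.

If the results come out as described, we need no further testing: the variant does not qualify. We can be quite confident, because the time-resolved infrared already measures the required state under the conditions that matter. Let's keep the spare protein.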